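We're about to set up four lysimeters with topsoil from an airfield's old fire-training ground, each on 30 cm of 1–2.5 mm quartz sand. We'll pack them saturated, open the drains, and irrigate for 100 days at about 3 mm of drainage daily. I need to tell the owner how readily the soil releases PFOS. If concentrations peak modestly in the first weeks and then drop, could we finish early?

No. After that start-up, a small pulse precedes the main breakthrough, which takes months to get going because the drained sand retains PFOS. Stopping early could make the soil look far less leaky than it is.

You expect only 300 mm of drainage. A rough modelling guide for thick, coarse beds near 20% saturation, possibly on the high side, puts the mean delay at 60 mm per centimetre, or 1,800 mm for yours. The rise begins much sooner than that mean.

Check your own sand by dripping the same leachate-strength PFOS through two small outlets, with and without the bed, at 3 mm daily. If the extra lag takes up much of your 300 mm, first try a small unit of airfield soil with little or no sand. I can't promise an improvement, so look for contaminated fines in the outflow and changes in wetness.

If the bed stays, model its retention and continue into the main breakthrough. Then extract it, balance soil, sand and leachate, and give the owner the combined sand and leachate mass as the release.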